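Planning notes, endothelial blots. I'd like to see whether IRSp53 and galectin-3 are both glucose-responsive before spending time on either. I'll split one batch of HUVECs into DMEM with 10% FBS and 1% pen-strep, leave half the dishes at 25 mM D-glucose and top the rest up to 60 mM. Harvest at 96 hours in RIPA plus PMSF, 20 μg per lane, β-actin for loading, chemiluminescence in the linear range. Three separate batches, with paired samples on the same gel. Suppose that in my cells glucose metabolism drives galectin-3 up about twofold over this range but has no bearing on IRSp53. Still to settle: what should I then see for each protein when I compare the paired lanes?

I'll start with the medium. The extra 35 mM glucose adds about 35 mOsm/kg, roughly a tenth of DMEM's osmolality, and that could alter either protein independently of metabolism. To change my reading, it would have to shift IRSp53 by perhaps 30% or more, or cancel much of the galectin-3 rise. Cells readjust their volume and osmolytes well within 96 hours, and I have no particular reason to expect so large a lasting response from these proteins. Consumption shouldn't erase the glucose difference either, since both groups start with plenty.

Next I follow the proteins into the tube. Some galectin-3 is secreted and will leave with the medium, while some IRSp53 associates with membranes and actin and could stay in the pellet. RIPA should recover most of the cellular pool of each, though, and a constant fractional loss cancels between paired dishes. Hiding a doubling would require glucose to halve the fraction recovered, which seems unlikely.

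Finally, each protein has to transfer and be divided by actin. Transfer losses should be similar in neighbouring lanes, and the exposure is linear. Actin would need to change substantially to distort the comparison, which I would notice with equal protein loads.

I should therefore see the galectin-3 band, near 30 kDa, about twice as strong at 60 mM after normalization, and IRSp53, near 53–58 kDa, essentially unchanged. That would point me towards galectin-3. Before attributing an observed rise specifically to glucose, I would add dishes with 25 mM glucose plus 35 mM mannitol, which I expect to resemble the baseline.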